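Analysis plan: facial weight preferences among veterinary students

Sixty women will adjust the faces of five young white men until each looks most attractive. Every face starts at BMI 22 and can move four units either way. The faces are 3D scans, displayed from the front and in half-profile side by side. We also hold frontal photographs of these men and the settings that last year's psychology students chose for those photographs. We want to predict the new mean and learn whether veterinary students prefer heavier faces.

Our prediction is last year's mean plus about 1.4 BMI units. Men's faces tend to be set that much heavier in two-view 3D than in frontal photographs, enough to erase an apparent preference for slimming from 22. Switching between similar rater groups usually matters very little. Comparing the two years directly could therefore credit veterinary students with a difference produced by the display.

Each participant will adjust both the photographs and the scans, in blocks of random order. We will then proceed as follows.

1. We will compare the student groups on photographs alone.
2. We will subtract each woman's photograph mean from her 3D mean and report the average difference with its confidence interval.
3. We will test each format against 22 before considering a combined mean.
4. If a mean lies near 22, we will inspect individual trials for clustering, since indifferent responses also average to the midpoint.

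The 1.4 allowance rests on narrow evidence and its cause is unknown, so our paired estimate will replace it. We will treat neither display as the better guide to real-life preference.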